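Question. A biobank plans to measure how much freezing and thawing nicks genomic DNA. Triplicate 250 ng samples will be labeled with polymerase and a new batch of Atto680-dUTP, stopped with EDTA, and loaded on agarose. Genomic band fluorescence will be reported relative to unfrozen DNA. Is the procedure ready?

Model answer. The procedure assumes that one band means one component. Things that migrate alike are easily mistaken for each other, as when a bacterial plasmid circle, opened by nuclease, lands on a similarly sized linear plasmid and the pair is counted once.

Here the extra component could be fluorescent impurity, which in some Atto680-dUTP batches comigrates with genomic DNA despite good separation from free nucleotide. This batch is untested. If it is affected, incorporation will read high and the fold increase from freezing will read low.

The procedure therefore needs a P30 gel-filtration spin column for each reaction before loading, with DNA measured afterward. The biobank should also run no-DNA and no-polymerase controls containing the full dye amount, both purified and unpurified. It may drop the column only if the unpurified controls are negligible beside its weakest sample.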